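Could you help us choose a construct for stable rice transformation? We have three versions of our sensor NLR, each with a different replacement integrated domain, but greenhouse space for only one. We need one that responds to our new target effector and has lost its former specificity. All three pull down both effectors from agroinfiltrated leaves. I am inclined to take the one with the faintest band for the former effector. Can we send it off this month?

Choose by activation, because that band could make you discard your best construct. The former effector may associate with the backbone all three share without triggering anything. First, express each candidate with its helper and each effector, including no-effector and no-helper controls. Alongside, repeat the pull-down with the wild type and a sensor whose integrated domain is deleted, and test binding to the purified domains. Backbone association is documented in few receptors, so the deletion checks yours. Transform a candidate that gives cell death only with the new target, even if its old band persists.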